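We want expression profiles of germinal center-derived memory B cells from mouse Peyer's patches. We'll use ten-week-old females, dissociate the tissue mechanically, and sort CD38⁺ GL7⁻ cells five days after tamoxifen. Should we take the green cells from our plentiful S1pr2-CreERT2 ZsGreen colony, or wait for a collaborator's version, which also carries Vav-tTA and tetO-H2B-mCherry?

With your own colony, a single label would be the whole evidence of identity. Labels often seem exclusive because the exceptions were missing when they were validated. One antibody sold for doubly phosphorylated myosin light chain also detects a singly phosphorylated mutant, probably because it mainly needs one phosphate that seldom occurs alone in normal samples.

Your exceptions would be activated B cells that express S1pr2 and become memory directly. Their transcripts would be attributed to germinal center experience.

After protein immunization, such cells can make up about half of labeled memory, even when tamoxifen comes late. Both kinds occur in Peyer's patches, but that proportion may not transfer, and findings differ between labs. An isotype gate would sacrifice genuine unswitched cells, so wait for the second line and check by division history.

Three days before tamoxifen, inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in water with 5% sucrose for six days. The mCherry will halve at each division. Set the boundary in each mouse between bright follicular and dim germinal center cells. Collect dim, green memory cells as predominantly germinal center-derived, and confirm that they carry more somatic mutations than the bright ones.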